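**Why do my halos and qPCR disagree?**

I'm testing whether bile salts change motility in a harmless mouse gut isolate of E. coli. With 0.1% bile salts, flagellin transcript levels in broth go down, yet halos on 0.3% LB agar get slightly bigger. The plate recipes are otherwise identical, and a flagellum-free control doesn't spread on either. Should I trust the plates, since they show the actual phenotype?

**Best answer:** People normally read a bigger halo as better motility, but that requires comparable gels. Your 0.1% bile can be enough to soften the agar, possibly masking a real decline. A flagellum-free control can remain stationary in either gel, so it won't warn you.

Transcripts don't settle the matter either. Your strongest test is to video cultures grown and maintained in broth with and without bile. Score the proportion of swimmers and their distance along the track per second.

Evidence for softening is thin, so test your own batch. Make bile gels at 0.30, 0.35, 0.40 and 0.45% agar, bring them to assay temperature, and see which lets a small bead sink as far as an identical one in plain 0.3% agar over the same interval. Redo the assay with that recipe, bracketing the agar concentration in both media because firmness doesn't fix pore structure.

Also try putting gently washed mid-log cells from both broths directly onto bile-free plates. Measure soon, and remember that finding nothing may mean the response ended when the bile was removed.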